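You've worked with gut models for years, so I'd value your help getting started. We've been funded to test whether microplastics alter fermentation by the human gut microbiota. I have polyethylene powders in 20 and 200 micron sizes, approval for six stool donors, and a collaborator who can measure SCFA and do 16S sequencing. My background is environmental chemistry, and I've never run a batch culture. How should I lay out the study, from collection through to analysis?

I'd run 24-hour anaerobic batch cultures, with donors as your six replicates, after one practice run. Give each donor triplicate bottles of no particles, each polyethylene size and size-matched washed glass. Inert particles can modestly raise SCFA, finer ones more, mimicking a plastic effect. This varies between labs, so check with glass at each dose, using 2.7 times the polyethylene mass to match area. Start at 1 mg/mL polyethylene, adding lower doses for realism. Include substrate-free and uninoculated plastic blanks.

Collect stool anaerobically, excluding recent antibiotic users, and use within two hours. Inoculate 5 mL of 10% slurry into 45 mL of pre-reduced, buffered basal medium (pH 6.8, 5 g/L inulin/starch). Shake at 37°C. Polyethylene floats and melts in autoclaves, so ethanol-wash, dry and weigh it into each bottle.

Measure pH, gas and SCFA at 0, 6 and 24 hours, freezing initial and final pellets at −80°C for 16S. Use mixed models for SCFA, comparing polyethylene with both controls, and donor-restricted PERMANOVA for composition.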